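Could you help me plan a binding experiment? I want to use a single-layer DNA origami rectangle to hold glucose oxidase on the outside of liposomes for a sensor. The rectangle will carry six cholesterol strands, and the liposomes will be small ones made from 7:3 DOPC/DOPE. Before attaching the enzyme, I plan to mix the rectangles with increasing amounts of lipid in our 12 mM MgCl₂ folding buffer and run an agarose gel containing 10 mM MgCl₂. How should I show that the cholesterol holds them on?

Your most important sample is the same rectangle folded without cholesterol. At about 10 mM Mg²⁺, flat origami can adsorb to these liposomes with no anchors at all, probably because the ion bridges DNA and lipid headgroups. A band that climbs with added lipid therefore cannot prove anchoring by itself. This behavior is known only from qualitative gel images, and labs differ in what they see, so test your own materials.

1. Fold both versions in your normal magnesium buffer, which remains right for that job.

2. Run the anchor-free rectangle alone and with your highest lipid concentration under your usual conditions. Add no extra NaCl, since it might hide the adsorption.

3. Prepare a parallel test with no magnesium in the sample, liposomes, gel or running buffer. Use a 100 kDa centrifugal filter to exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, and make liposomes in that buffer too. Simply salting your magnesium buffer has not been shown to be enough.

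4. Run the same two control lanes on 1.5% agarose in magnesium-free 0.5× TAE, at 65 V for 1.5 hours in an ice-water bath.

5. Check the exchanged rectangles. Origami can survive in this buffer, but you need to see intact shapes by atomic force microscopy. Mounting on mica can bring divalent ions back, so also look for one sharp band in a lipid-free lane.

If the control does not shift in your usual buffer, keep that buffer for the titration. If it shifts in both systems, look for another cause before going further. If it shifts only with magnesium and the exchanged rectangles are intact, titrate without magnesium, expecting anchored rectangles to move progressively up the gel as lipid approaches 0.5 mM. Attach the enzyme once the cholesterol version shifts and its anchor-free partner does not.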